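Reading colony counts hastily, you might call a clumping Bacillus strain a poor root colonizer. In fact it can build a thick biofilm that shears off when the seedling is rinsed. Handling penalises the very growth being measured, and additional rinsed roots would only repeat the error.

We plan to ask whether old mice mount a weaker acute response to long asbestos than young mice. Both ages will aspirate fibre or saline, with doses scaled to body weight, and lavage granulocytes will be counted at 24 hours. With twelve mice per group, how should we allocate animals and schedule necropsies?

Again a wash stands between response and count, and its efficiency may depend on the response.

- The biofilm corresponds to the lung's inflammatory cells.
- Rinsing corresponds to lavage, although here we keep the liquid.
- Sheared clumps correspond to cells possibly held in congested tissue.

If either age suffers more congestion, it could falsely appear less responsive. An age difference in recovery is only a suspicion.

Because lavage can understate acute injury from long mineral fibres enough to reverse a ranking, reserve animals for histology before dosing, perhaps four of each twelve. Take their unlavaged lungs at the same 24 hours and score coded sections of every lobe. Call one age less responsive only if both readouts support it.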